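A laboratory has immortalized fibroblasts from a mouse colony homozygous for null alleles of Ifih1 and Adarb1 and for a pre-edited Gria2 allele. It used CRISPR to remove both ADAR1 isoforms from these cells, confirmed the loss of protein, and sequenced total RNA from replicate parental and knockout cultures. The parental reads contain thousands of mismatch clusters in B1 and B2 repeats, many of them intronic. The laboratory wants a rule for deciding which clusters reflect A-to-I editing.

A G read at a reference adenosine comes either from inosine or from background, such as a genomic variant, a misplaced read or a sequencing error. Writing E = G/(A+G) for a region, we have approximately

E(parental) = b + a + r,

where b is background, a is editing that needs ADAR1, and r is editing that ADAR2 can carry out alone. Removing ADAR1 leaves

E(knockout) = b + r.

In cells expressing ADAR2, r can be a large part of intronic repeat editing, and isolating b takes a knockout of both enzymes. These fibroblasts, however, are null for Adarb1, the ADAR2 gene. Hence r = 0, the knockout measures b directly, and

F = 1 − E(knockout)/E(parental) = a/(a + b).

F is the fraction of the signal due to editing. The standard comparison of the two existing lines is therefore sufficient, and it runs as follows.

1. Pool the parental replicates and join regions with the same mismatch type lying within 100 nucleotides. Begin with a minimum of five sites, counting both A-to-G and T-to-C if strand is ignored. Assess isolated sites separately.
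2. Build control clusters from C-to-T and G-to-A by the same rules.
3. Count A and G over identical regions in both lines, leaving those with too few reads unscored.
4. Accept clusters with F of at least 0.85. Those with F near zero are false, since no editing enzyme remains to explain them. Report the others as ambiguous.
5. Adjust the thresholds so that controls form no more than a few percent of what is kept.
6. Search for clusters in the knockout on its own. Laboratories differ in how much editing they find after ADAR1 loss, and this checks the assumption r = 0 directly. Editing-type clusters should be about as frequent as controls.

All accepted editing in these cells can be attributed to ADAR1.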